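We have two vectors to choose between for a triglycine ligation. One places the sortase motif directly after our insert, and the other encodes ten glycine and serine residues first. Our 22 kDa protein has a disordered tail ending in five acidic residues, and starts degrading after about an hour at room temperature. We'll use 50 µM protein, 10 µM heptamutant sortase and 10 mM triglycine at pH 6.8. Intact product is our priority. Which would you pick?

Your vectors differ in which residues the enzyme will find alongside its target. It is easy to dismiss that difference when the chain is already flexible, but freedom of movement only helps a site meet an enzyme. Whether the meeting is productive also depends on the nearby side chains.

In the first vector, those side chains are your five acids. They may make it difficult for the motif's leucine to occupy its hydrophobic pocket, although that is only a proposed explanation. At your concentrations, such a junction can still be partly unreacted after four hours. You would have to stop early and sacrifice yield, or wait and collect degraded product, and you might decide that the protein is too fragile for sortase.

Take the second vector. A cluster of acidic residues just before the motif can retard ligation even on a disordered tail, and a ten-residue glycine-serine spacer should let it finish within 30 minutes, inside your protein's useful lifetime. If native sequence were the priority I would suggest just one glycine, but you would need to allow up to four hours to pass 90%.

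Make sure the vector also supplies a glycine after the motif. These timings come from a narrow range of proteins and conditions, so try a small reaction at room temperature in 50 mM NaCl. Examine the intact mass at 30 and 60 minutes for both conversion and degradation, and stop the main reaction as soon as product levels off.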